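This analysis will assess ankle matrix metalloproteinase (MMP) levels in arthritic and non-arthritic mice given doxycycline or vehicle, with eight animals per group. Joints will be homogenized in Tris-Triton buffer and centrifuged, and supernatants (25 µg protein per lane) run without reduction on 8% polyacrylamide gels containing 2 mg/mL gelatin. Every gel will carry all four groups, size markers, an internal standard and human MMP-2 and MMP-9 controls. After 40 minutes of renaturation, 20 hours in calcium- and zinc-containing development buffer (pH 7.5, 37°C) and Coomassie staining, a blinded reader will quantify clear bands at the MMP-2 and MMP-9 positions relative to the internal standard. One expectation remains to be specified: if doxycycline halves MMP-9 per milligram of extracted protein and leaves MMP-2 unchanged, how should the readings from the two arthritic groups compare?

It helps to follow an MMP-9 molecule from the ankle to the gel. In a treated mouse it may encounter doxycycline, which could in principle inhibit it in the assay as well as reduce its abundance. That inhibition is weak and reversible, however. Homogenization dilutes the drug, SDS unfolds the enzyme, and electrophoresis and washing separate it from both drug and TIMPs. With its disulfides intact, the enzyme refolds and spends 20 hours in fresh calcium and zinc. Even the proenzyme now digests gelatin, so its band reflects how much was extracted, whatever its activity in the joint.

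Other proteases make the same journey, and inflamed joints contain plenty. To distort the comparison, though, they would have to refold, work at pH 7.5 and contribute substantial clearing at the positions being scored. Neutrophil elastase and cathepsin G run far lower, and cysteine cathepsins favour acidic, reducing conditions. Plasmin runs nearer, but is unlikely to rival the gelatinases here. An EDTA-treated gel could confirm this, although I would not expect it to change the reading.

During development, our molecule gradually consumes the gelatin around it. If the strongest bands clear completely, a twofold difference will look smaller. Your loading and gelatin concentration are reasonable, and a short dilution series of an arthritic vehicle extract will establish the proportional range.

You should expect the doxycycline-treated arthritic group to give roughly half the normalized MMP-9 signal of the arthritic vehicle group, with similar MMP-2 signals in both. When scoring, allow for mouse pro-MMP-9 running at about 105 kDa, slightly above the 92 kDa human control.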